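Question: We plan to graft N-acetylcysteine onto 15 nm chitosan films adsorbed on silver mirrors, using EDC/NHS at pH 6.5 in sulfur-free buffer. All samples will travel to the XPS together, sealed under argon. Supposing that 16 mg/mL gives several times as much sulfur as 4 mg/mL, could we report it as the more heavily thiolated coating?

Best answer: People will warn you about silver tarnishing in room air, but your argon transfer covers that. My concern is that you would assign everything retained to one kind of binding. Such totals run high when the treatment also brings in material by another route, which an untreated blank cannot reproduce. Biologists meet this when they crosslink proteins to RNA with ultraviolet light: the complexes carry extra free protein through extraction, so comparison with a separate unirradiated sample exaggerates binding.

Your other route is thiol bonding to silver. On gold, excess thiol apparently displaces ultrathin chitosan and takes its place, so a leap in sulfur can signal coating loss. For silver that is only a suspicion, but your supposed winner could be the mirror with the least chitosan left.

Settle it by checking the film before comparing loading. Measure dry thickness by ellipsometry against a buffer-only control, keep silver in the XPS quantification, and fit S 2p for metal-bound sulfur near 162 eV. Reject any concentration showing that component, or thinning with a rising metal signal. Don't rely on the sulfur fit alone, since on gold the film thins and the metal shows through before thiolate is detectable. Among intact films, compare only the thiol and disulfide sulfur near 164 eV, and choose the lowest concentration at which it plateaus.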